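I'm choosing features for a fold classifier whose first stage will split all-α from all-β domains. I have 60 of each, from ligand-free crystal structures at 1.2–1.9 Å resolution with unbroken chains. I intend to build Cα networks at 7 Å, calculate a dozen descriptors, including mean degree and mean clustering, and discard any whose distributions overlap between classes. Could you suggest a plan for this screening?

Your screen would throw away two useful features. Degree and clustering overlap between these classes at 7 Å because of the distance chosen, yet together they separate them around 5.5 Å. Screen the distance before you screen the descriptors.

Generate networks at 5.0, 5.25, 5.5, 5.75, 6.0, 7.0 and 8.5 Å, with consecutive residues included. For N residues and E links, compute k = 2E/N. Compute C by averaging 2t/[d(d−1)] over residues, where d counts a residue's neighbours and t counts links among them. Judge k and C jointly, using a logistic regression scored on families left out of fitting. Sixty domains per class is workable.

Look for high accuracy at adjacent cutoffs, and don't assume that shorter is always better. At 5.0 Å, C is close to zero and the classes trade places without separating clearly. Should the useful range be too tight, test a network of chemically interacting residues, which tolerates a broader range of settings. If accuracy holds around the peak, keep both features at that cutoff and state the range.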